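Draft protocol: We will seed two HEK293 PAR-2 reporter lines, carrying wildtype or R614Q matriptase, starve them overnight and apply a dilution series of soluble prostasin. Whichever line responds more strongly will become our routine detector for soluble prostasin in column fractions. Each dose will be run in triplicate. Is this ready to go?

Comments: A partner is being used away from its membrane, and removing context can conceal ability. A mutant of the gene activator EWS/FLI, for instance, can fail on an isolated DNA repeat while working on the whole promoter. R614Q likewise stays silent with soluble prostasin despite signaling well with the coexpressed, anchored enzyme.

Expect that here. It would mislead anyone asking whether cleavage is required, but you are choosing a detector for soluble enzyme. A line that misses it is unsuitable, whatever else it can do. Proceed as drafted.

1. Treat both lines with the same dilutions.
2. Normalize each to its vehicle wells.
3. Keep the stronger responder, which should be wildtype.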